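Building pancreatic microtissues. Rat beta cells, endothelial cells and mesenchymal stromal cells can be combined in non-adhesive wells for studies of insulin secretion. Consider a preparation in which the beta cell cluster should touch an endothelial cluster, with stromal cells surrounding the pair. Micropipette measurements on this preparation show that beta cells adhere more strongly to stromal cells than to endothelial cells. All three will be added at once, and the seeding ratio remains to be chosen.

Keep stromal cells too scarce to cover the beta cluster during sorting. Although generous seeding promises a better capsule, the stronger binder can occupy the whole surface and exclude the endothelium. Number alone can thus alter the architecture.

Prepare a twofold stromal dilution series, leaving the other populations constant. Label all three, inspect them early and at the endpoint, and select a dose at which beta cells touch endothelium and the capsule eventually surrounds both. Findings in mouse embryo models, the source of this principle, are inconsistent across laboratories, so confirm it in your own preparation.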